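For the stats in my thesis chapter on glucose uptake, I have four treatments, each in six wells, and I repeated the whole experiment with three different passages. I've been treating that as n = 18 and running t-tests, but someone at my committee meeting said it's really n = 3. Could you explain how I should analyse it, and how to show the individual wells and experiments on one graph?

Your committee member is right: n = 3, because wells from one passage are technical replicates.

1. Average the six wells for each treatment within each experiment.
2. Run a repeated measures one-way ANOVA on those means, matched by experiment. Log-transform first if effects are proportional, and avoid setting every control to 100%, which erases its variance.
3. Follow with Dunnett's test against control, or Tukey's for all pairs, reporting effect sizes and confidence intervals.
4. Draw a SuperPlot in Prism or ggplot2, showing wells as small, faint dots coloured by experiment. Overlay the experiment means as large matching symbols, with their mean and SD.

In the legend, write "n = 3 independent experiments, six wells per treatment; statistics performed on experiment means."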